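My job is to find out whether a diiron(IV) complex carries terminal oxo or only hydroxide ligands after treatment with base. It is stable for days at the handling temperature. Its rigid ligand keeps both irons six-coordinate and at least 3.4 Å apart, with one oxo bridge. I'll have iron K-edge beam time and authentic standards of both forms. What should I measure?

Decay during loading would be anyone's first worry, but days of stability are ample.

I'd normally use pre-edge area, which means trusting one figure to identify a species. That goes wrong if something else present can give the same figure. For diiron(IV), a warped closed bis-μ-oxo core can show a calculated fourfold gain and be misread as terminal oxo, unless the Fe–Fe distance and Mössbauer spectrum expose it.

But that core needs its irons within about 3 Å, and my ligand forbids it. The mimic can't form, so I needn't book experiments to exclude it. I'll record the sample and both standards under the same conditions, normalise and fit them alike, and read an area matching the more intense oxo standard as terminal oxo.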